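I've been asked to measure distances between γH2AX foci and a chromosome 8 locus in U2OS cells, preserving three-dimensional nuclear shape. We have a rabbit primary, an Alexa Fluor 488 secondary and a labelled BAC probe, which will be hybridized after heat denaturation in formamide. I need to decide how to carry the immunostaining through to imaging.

My reflex is to crosslink the antibodies before the harsh step. Is that protection against an imaginary loss? Bound labels often outlast rough handling, and a needless safeguard can spoil something else.

That can happen in Cas9-based FISH. Methanol:acetic acid largely abolishes histone staining when used first, yet completed staining can survive it unprotected, while formaldehyde probably obstructs Cas9. Labs disagree about that survival, so I'd check it if I adopted the method.

But my DNA will be opened by heat and formamide. There is no Cas9 to obstruct, and these conditions denature proteins. Crosslinking is established practice for this kind of FISH and also preserves the shape I need. I'll fix in 4% formaldehyde for ten minutes, permeabilize, complete both antibody incubations, and postfix in formaldehyde before denaturing and hybridizing as usual.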